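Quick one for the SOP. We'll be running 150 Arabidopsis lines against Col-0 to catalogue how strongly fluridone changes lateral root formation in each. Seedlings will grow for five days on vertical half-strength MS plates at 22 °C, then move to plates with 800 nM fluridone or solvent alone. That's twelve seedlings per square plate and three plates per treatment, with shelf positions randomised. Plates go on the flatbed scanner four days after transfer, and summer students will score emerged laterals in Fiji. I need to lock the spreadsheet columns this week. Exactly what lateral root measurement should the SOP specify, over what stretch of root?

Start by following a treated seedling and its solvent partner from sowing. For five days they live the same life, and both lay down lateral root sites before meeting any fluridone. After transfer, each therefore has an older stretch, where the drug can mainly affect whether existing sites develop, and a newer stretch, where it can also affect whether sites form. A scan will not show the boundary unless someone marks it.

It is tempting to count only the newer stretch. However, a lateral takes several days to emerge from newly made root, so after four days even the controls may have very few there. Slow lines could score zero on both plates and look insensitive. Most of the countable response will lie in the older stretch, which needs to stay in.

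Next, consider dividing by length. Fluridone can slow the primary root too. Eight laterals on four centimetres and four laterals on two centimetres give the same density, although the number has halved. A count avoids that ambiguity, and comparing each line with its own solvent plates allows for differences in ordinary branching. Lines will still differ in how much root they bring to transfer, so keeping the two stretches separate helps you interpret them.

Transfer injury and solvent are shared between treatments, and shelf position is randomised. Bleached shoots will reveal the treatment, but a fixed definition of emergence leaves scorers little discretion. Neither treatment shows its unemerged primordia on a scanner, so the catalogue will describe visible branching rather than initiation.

When a seedling is laid on the new agar, fluridone reaches mature tissue that has had five days of normal carotenoid synthesis, while the tip starts building root with that synthesis inhibited. Can the counts from those two tissues safely be added? Only if they move the same way. Should one rise while the other falls, a strongly responding line could have the same total as its control, and nothing in the design rules that out.

Whether they really diverge cannot be settled by argument. Only experiment suggests, and so far on limited evidence, that laterals tend to become more numerous on the older stretch and fewer on the newer one. The sum can therefore hide both effects, even when the newer stretch carries few laterals. One marked Col-0 comparison would show how clear the contrast is on your plates.

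Specify two counts of visibly protruding laterals: from the root-shoot junction to a mark made at the tip on transfer, and from that mark to the final tip. Record each stretch's length alongside. Compare each count with its solvent counterpart, and catalogue the two responses separately against Col-0.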